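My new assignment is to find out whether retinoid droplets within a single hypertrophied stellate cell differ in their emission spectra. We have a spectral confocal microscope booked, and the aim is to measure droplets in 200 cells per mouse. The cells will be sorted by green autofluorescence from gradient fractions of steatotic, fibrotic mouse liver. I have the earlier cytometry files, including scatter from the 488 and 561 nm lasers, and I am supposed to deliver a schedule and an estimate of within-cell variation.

I cannot compare droplets unless the sort gives me cells that have distinct ones. Picking the most granular green events sounds sensible, but it would mainly supply opaque cells with diffuse fluorescence, which I might misread as uniformity between droplets. Rerunning them for fluorescence purity would not warn me.

So the schedule starts with setting a side-scatter cap. I will put 561 nm side scatter on a linear axis to spread out the bands, and gate single cells greener than both healthy-liver cells and the dim population. I will sort samples of the medium and high bands and examine 100–200 cells from each by phase contrast and fluorescence. The cap belongs where opaque cells become dominant, and I will collect the medium band beneath it. This boundary has little testing behind it, so that inspection matters.

Roughly half of the collected cells should be usable. I need at least 200/(f × r) events per mouse, with f my intact fraction and r my measured recovery. I will record spectra only from visibly intact cells, and do it that day, since opaque cells become more common in culture.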